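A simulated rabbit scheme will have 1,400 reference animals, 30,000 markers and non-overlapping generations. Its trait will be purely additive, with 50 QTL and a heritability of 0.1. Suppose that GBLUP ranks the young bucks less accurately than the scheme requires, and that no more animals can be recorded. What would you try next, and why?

Model answer: Most of the predictors here are far from any important cause. An estimator that regards them all as equally promising takes little advantage of this, so its performance need not be the limit of the data.

GBLUP is such an estimator, while a few of the 50 loci probably hold much of the variance. Blaming the records alone could mean giving up accuracy that is still available.

I would try a tuned random forest. It can beat GBLUP on additive traits with about 50 QTL, probably by concentrating on the large ones, and a small reference set and low heritability favour it. After tuning on a separate replicate, I would compare both methods against the bucks' true breeding values in about 20 shared replicates. I would expect only a modest gain, and none with 100 or more QTL, where the forest weakens and GBLUP holds steady.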